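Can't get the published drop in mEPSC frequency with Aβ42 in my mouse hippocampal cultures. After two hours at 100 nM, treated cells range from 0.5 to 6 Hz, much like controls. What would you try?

I'd switch to recording each cell before and during Aβ application. With a twelvefold spread between cells, which is normal in culture, a 30% drop could easily be hidden. Take five to ten minutes of stable baseline, then apply for 20 to 30 minutes, interleaving vehicle controls for rundown. Perforated patch helps.

If the effect needs the full two hours, compare sister coverslips blind, analyzing log frequency with culture as a blocking factor. Expect to need 50 or more cells per group across several preparations.

If there is still no shift, I'd check these in order:

- The peptide may contain few oligomers. Dissolve an HFIP-treated film to 5 mM in DMSO, dilute to 100 µM in phenol red-free F-12 and leave for 24 hours at 4 °C. Use low-binding tubes and check by size exclusion.
- The exposure may be too mild, since brief, low doses can even raise frequency. Try 500 nM to 1 µM for 24 hours, checking viability, and see whether the paper quoted monomer equivalents.
- The neurons may be too young. Use 14 to 21 days in vitro at consistent density.

Run the overnight high dose alongside your first paired recordings. If it works, titrate down. If it fails in mature cultures, change the peptide lot before patching more cells.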